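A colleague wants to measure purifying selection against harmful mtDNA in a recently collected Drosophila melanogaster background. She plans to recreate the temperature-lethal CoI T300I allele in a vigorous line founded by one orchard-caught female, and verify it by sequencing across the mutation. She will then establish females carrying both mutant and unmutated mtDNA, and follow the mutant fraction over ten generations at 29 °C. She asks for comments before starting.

The plan needs one check before any construction, which is to genotype CoIII residue 109 in the orchard line. T300I is lethal at 29 °C alongside leucine, but with proline the flies have normal emergence, lifespan and ATP. Most stocks have proline, and this line's vigour cannot distinguish the two. She could therefore follow a rescued allele for ten generations and mistake a steady frequency for weak selection against harmful mtDNA. If proline acts by keeping cardiolipin bound to the enzyme, that would be interesting, but her choice of mothers would be unaffected.

Should the line carry leucine, she can use it. Otherwise she should take females from a confirmed leucine stock and backcross repeatedly to orchard males, which brings in the wild nuclear genes while retaining the required mtDNA. She should make T300I in that mtDNA, verify both positions in a line with a single mitochondrial type, and check that adults die within five days at 29 °C while controls with the same nuclear background survive. I recommend founding the mixed lines only from a mutant that passes this test.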